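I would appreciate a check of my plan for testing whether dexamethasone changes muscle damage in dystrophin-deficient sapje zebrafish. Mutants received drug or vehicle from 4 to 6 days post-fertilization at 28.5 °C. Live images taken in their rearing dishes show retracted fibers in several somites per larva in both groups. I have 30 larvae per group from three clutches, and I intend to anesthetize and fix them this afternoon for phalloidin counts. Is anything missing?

Detached fibers appear when contraction pulls harder than their attachments can bear. With steroid atrophy alone, sedentary larvae may never reach that load, so an hour of swimming at 39 °C before fixation is used to expose weakness. Your mutants already tear fibers in their rearing dishes, which gives you damage to compare. Heating could simply push both groups toward maximal scores.

Go ahead this afternoon. Anesthetize, fix in 4% paraformaldehyde at 4 °C for at least 18 hours, stain, and compare blinded counts between drug and vehicle.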